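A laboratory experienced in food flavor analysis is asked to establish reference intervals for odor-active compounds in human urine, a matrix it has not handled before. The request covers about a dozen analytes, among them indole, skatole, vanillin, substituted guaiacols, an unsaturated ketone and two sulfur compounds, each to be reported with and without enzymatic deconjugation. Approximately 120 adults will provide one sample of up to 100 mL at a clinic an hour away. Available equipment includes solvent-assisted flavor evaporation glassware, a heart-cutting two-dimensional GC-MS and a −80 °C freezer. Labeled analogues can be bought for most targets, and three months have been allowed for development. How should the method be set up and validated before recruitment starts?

Adapt your isotope-dilution, SAFE and heart-cutting workflow, and spend most of the development time on sample stability and deconjugation, where urine differs most from food.

1. Settle collection first. Arrange ethics approval and biosafety procedures, and standardize on midstream morning urine in blank-tested containers. Transport it on ice and freeze aliquots at −80 °C within about four hours. Record diet, smoking and medication, measure creatinine, and screen for infection, since bacteria produce indole and sulfur volatiles.

2. In month one, pilot six to ten urines. Start with 20 mL each for free and hydrolyzed measurements, leaving enough for repeats, although trace free compounds may need 50 mL. Equilibrate with labeled standards after any incubation, extract with dichloromethane, centrifuge to break emulsions, distill and concentrate to 100 to 200 µL. Set separate spikes for every analyte in the two fractions. Snail enzyme can raise indole and guaiacol several hundredfold, and even methional, dimethyl trisulfide and damascenone can rise steeply despite having no obvious conjugation site. If those three are targets, try 10 to 30 times their free spikes per mL in the digests, then adjust toward 1:1, since your increases may differ.

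3. Optimize hydrolysis from pH 5, 37 °C and roughly 1,000 to 2,000 units of Helix pomatia glucuronidase/sulfatase per mL. Compare 2, 6 and 16 hours, checking both activities with known conjugates. Include enzyme-only and no-enzyme controls. Report increases in the sulfur compounds or ketone as released or formed by treatment. Their precursors are uncertain, so those intervals apply only to your exact digestion conditions.

4. In month two, validate calibration across the pilot range with a generous margin, plus quantification limits, carryover and recovery in six different urines. Aim for 80 to 120% recovery and precision within 15% over five days. Test transport, freeze-thaw and storage stability, and check targets lacking a label by standard addition. Avoid labels with exchangeable deuterium.

5. In month three, rehearse from clinic to result and freeze pooled QCs. Expect about 300 extractions, or 15 working weeks at four daily. If that is too slow, validate SPME for the more volatile targets or direct small-scale extraction for abundant ones.

Follow CLSI EP28 and report the central 95% with 90% confidence intervals on the limits, both per liter and per gram of creatinine. Recruit nearer 140 if possible, because 120 is the nonparametric minimum after exclusions, and separate intervals by sex need 120 each.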